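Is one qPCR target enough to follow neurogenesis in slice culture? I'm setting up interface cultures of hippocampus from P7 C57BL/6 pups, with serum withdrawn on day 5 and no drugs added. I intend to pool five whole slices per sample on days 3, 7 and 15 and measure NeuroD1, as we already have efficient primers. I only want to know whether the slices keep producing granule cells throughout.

**Best answer:** One can be enough for a trend, but make it doublecortin (DCX), and add a day 0 harvest.

In cultures like yours, NeuroD1 mRNA stays about the same for two weeks, although output of new granule cells shrinks to roughly a tenth in the first week. Even perfect primers would give you false reassurance. Maturing cells may fail to turn the gene off, but that explanation is unproven.

Collect replicate pools straight after slicing, then keep your three dates. Starting at day 3 would miss much of the decline. Normalize DCX to ribosomal protein S12 and divide by the day 0 value. Expect about half by day 3 and about a quarter later. Hes5 makes a useful optional second target.

Those numbers give direction only, as the real drop in production is steeper. Normal maturation could also contribute, so run fresh age-matched hippocampus before blaming culture.

If you add drugs later, count newborn cells, because DCX can disagree with other readouts under treatment. For this experiment, order DCX primers and reserve slices on dissection day.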